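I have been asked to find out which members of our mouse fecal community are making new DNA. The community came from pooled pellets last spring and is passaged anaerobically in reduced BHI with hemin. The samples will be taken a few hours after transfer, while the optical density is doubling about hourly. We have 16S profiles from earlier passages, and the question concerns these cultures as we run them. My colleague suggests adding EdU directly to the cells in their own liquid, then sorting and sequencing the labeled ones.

A positive event arises when a cell takes up EdU, builds it into new DNA, and later has a dye clicked onto it. The surrounding liquid therefore has to sustain replication during the pulse.

That requirement causes trouble when cells from fresh mouse feces sit in their own tenfold diluted supernatant. They barely label, probably because that liquid cannot support replication, and the remedy is to mix it 1:1 with reduced broth. But the liquid around my cells already is reduced BHI, and the rising density shows that they are growing in it. I have no reason to change the medium or run a broth series. My colleague's plan is right.

I will split each growing culture inside the chamber, add 20 µM EdU to one portion, and leave the other without it. After saving a starting sample, I will incubate both anaerobically at 37°C for three hours. Then I will fix them in 40% ethanol, click both with 5 µM far-red fluorescent azide, wash, and counterstain with SYBR Green.

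My labeled fraction will be the positive events divided by all DNA-stained cells, minus that ratio in the clicked portion without EdU. I will measure it on an analyzer first. Dividing the number of cells I want by the product of that fraction, the event rate and the recovery tells me how long to reserve the sorter.

Four things go for 16S sequencing: the starting sample, the whole incubated culture, the sorted positives and the sheath fluid. The incubated culture is my reference for enrichment, because composition can drift during the pulse and processing. The sheath fluid will reveal contaminants from the instrument.

The answer will describe replication in these broth cultures, which is what was asked. Since some Bacteroides and Akkermansia can grow without labeling, I will test isolates before calling any missing taxon inactive.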